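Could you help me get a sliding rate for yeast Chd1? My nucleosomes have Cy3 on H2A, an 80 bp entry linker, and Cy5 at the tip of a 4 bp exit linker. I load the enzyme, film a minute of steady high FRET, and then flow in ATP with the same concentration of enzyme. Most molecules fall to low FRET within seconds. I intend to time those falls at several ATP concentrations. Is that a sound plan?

A DNA dye travels with the DNA, so its starting side decides whether sliding pulls it into the tightly wrapped core. An internal entry-side dye may obstruct that passage, giving rises and resets that are really failed attempts. Such a construct needs a gel sliding comparison with unlabelled nucleosomes. The evidence is narrow and labs differ, so check for yourself if you ever label that side.

Your Cy5 is on the exit linker and moves away from the core. Binding alone can give about half an entry-side rise and just as many resets, but your steady baseline already includes enzyme. Go ahead as planned.

1. Select one H2A labelling class by its starting FRET.
2. Exclude blinking and bleaching, confirming by direct excitation that Cy5 survives.
3. For each molecule, measure the wait from ATP arrival to the start of the fall, and then the time to cross a fixed FRET interval.
4. Plot the reciprocal of each mean time against ATP concentration.

Report these as apparent rates of initiation and sliding.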